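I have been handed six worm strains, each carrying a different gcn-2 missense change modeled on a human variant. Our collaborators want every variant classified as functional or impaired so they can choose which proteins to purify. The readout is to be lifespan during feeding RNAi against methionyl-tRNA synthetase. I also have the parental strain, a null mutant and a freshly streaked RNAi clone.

Most people would reach for 1 mM IPTG to get the strongest possible silencing. But this synthetase is essential, and if I strip away too much, working GCN-2 may make no difference. Parent and null would die side by side, and a broken variant would pass as functional.

So my first job is finding a dose that separates my two controls. I'll try cultures at 0.1, 0.25 and 1 mM, each induced for two hours at one density, with corresponding plates. Worms go on at late L4 to avoid larval arrest. I want the parent's life shortened by a fifth or slightly less. I can't assume 0.25 mM will do that, because support for that number is thin and clones differ in potency. If both controls collapse, I'll go lower, and if neither suffers, higher.

Once a log-rank test separates them, I'll run the variants, preferably at two doses, and check by qRT-PCR that they are silenced alike. Each gets a score of 1 − (mean on RNAi / mean on equally induced vector), read against parent and null. I won't classify anything from a run where those controls overlap.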